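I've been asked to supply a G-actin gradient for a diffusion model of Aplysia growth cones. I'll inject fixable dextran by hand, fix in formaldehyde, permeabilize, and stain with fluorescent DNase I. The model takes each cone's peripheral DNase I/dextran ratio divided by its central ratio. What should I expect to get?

Uneven injection is the obvious worry, but loading cancels within each cone. What bothers me is calling an entire signal by one contributor's name. Anything else that registers gets credited to that contributor. Rehydration scores do this when they take drink minus urine as water retained, and so include water lost in stool.

My extra contributors are filament pointed ends and mitochondria, which both bind DNase I. I'd have guessed that the filament-rich periphery suffers most, but the limited evidence in these cones puts more non-extractable signal in the organelle-rich center. So I expect peripheral enrichment, probably understated, which would give the model too shallow a gradient.

I'll measure that residual in a dozen sister cones, extracted alive for 3–5 minutes with 1% Triton X-100 in stabilizing buffer at about 1000 mOsm, containing 10 µM each of phalloidin and taxol. After one wash I'll fix them, then stain and image both groups identically. For each region, I'll divide mean extracted DNase I intensity by mean fixed-first intensity, and give the modelers both fractions with the gradient.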